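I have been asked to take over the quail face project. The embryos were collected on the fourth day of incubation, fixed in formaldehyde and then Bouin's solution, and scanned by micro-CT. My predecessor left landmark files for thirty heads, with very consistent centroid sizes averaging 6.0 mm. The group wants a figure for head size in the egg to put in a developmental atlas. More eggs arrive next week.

A quick answer of 6.0 mm would probably make the living head much too small. Bouin's can remove about a quarter of linear size from soft embryonic mouse heads, beyond the usual 10–20% allowance, and heads that all shrink alike still give consistent numbers.

I need measured size divided by the fraction retained. Borrowing the mouse factor gives 6.0 / 0.735, or about 8 mm, with no cube root because centroid size is a length. That is only a placeholder, since the evidence is slim, labs disagree, and quail may behave differently.

With next week's eggs, I will photograph stage-matched embryos submerged in one resting position when fresh, after our exact fixation schedule, and after scanning. Using identical landmarks, I will divide each mean centroid size by the fresh mean, and the final fraction will become my divisor. Repositioning about ten embryos on separate days will show my measurement error.

The atlas also shows shape, which rescaling cannot repair, so I will check each head's Procrustes distance from its own fresh configuration.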